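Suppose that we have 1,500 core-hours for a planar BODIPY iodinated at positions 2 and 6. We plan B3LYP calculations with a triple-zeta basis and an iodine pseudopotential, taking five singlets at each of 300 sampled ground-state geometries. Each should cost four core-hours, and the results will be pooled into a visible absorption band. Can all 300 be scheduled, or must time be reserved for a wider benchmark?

Solution. The budget covers only the bottom of the excited-state ladder. That is risky when the property sought borrows from higher states of another character, because a method can fit the low states and misplace the high ones. Intersystem crossing in this dye is such a property. Its ππ* states find their strong spin–orbit partners in iodine lone-pair charge-transfer states, which B3LYP puts over 1 eV too low, so dynamics would need a benchmark reaching those and the C–I σ* states.

The output here, however, is the visible band. It is set by the energies and oscillator strengths of the lowest bright singlets, which B3LYP describes well in this dye. No wider benchmark is needed. Schedule all 300 geometries, at a cost of 1,200 core-hours, then broaden and sum the transitions as usual.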